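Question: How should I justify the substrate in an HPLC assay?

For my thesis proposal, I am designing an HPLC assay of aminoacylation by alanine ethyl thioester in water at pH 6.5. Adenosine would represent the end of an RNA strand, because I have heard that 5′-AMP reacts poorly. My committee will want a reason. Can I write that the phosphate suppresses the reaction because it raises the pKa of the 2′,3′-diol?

Best answer: Offer that as the leading explanation, and save your firm wording for the effect. Nucleoside 5′-mono-, di- and triphosphates give much less ester than plain nucleosides under these conditions. Phosphodiesters are spared: 3′,5′-cyclic AMP reacts about as well as a nucleoside, and RNA's terminal diol is also a good acceptor. Adenosine's 5′-hydroxyl hardly competes. Reading the reaction by HPLC changes none of this.

You could write: "A 5′-phosphate monoester strongly suppresses diol aminoacylation, most likely because its extra charge raises the diol's pKa and slows ester formation." Ion pairing and a changed sugar conformation are the less favoured alternatives, should your committee ask.

Findings vary from one laboratory to another, so write a control into the proposal. Incubate 20 mM adenosine, 20 mM 5′-AMP and a short labelled RNA duplex separately with 200 mM thioester in MES, verifying pH 6.5 in each. Compare how much ester forms and where, reading the duplex on a cold acidic denaturing gel. Propose adenosine as your substrate, with the duplex replacing it if the two disagree badly or the 5′-ester proves substantial.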